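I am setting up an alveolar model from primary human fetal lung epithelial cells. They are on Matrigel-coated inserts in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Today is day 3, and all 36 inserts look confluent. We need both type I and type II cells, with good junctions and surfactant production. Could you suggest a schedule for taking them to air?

Keep medium in both chambers until day 14, then remove the apical medium and use the cultures on days 21–28. Feed the same formulation every two to three days throughout.

The sheet you see today is mostly type I-like. Type II cells accumulate on top after confluence, and do so better under liquid, so lifting now would leave you with fewer. Expect them to reach roughly a tenth of the cells during the second week. Air exposure then maintains them while junctions and surfactant production mature.

These timings rest on limited evidence, so check your lot. Stain submerged inserts today and on days 7, 14, and 21, and calculate 100 × HTII-280+ cells / total nuclei. Move the lift to where that percentage levels off. Record cells per area too, since losing other cells also raises the percentage. Do not count by SP-B or pro-SP-C, which nearly all of these immature cells express.

Finally, assess junction staining and phosphatidylcholine alongside age-matched inserts lifted early or never lifted, to separate air exposure from age.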